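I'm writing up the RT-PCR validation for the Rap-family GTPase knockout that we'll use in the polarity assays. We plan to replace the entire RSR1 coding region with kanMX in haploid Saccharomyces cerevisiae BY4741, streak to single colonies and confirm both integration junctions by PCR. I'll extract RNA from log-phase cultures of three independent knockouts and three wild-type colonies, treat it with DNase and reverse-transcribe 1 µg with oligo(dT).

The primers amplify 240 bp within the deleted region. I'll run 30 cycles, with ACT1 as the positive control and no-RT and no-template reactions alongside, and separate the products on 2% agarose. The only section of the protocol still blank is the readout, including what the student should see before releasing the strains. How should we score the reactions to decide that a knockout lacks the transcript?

Because the primers sit inside the region you are replacing, a true knockout has no template for them. Any transcript running through the locus will carry kanMX sequence instead, and residual RSR1 message from the transformed cell will have decayed or been diluted away long before you harvest. You can therefore expect a simple presence or absence result, for which 30 cycles and a gel are suitable.

An intact copy of RSR1 could survive elsewhere, for example on a duplicated chromosome, and such a strain would still pass both junction PCRs. However, an expressed copy should give the 240 bp product, so your assay already tests for it. Genomic DNA that escaped the DNase would show in the no-RT reactions, and amplicon contaminating the reagents would show in the no-template reaction. Degraded RNA or failed reverse transcription could mimic a knockout, but should also weaken or remove ACT1. Although ACT1 is the more abundant message, the three wild types will show whether the same conditions comfortably detect RSR1.

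I am confident the design is sufficient, so go ahead as written and score by eye. Call the run valid when all three wild types give a clear 240 bp band and the no-RT and no-template lanes lack the expected products. Diffuse primer dimer well below 240 bp does not count. A sample with weak or missing ACT1 is uninterpretable and should be repeated, while a candidate with any 240 bp band, even a faint one, does not pass.

For the readout, you could write: "In a valid run, score a knockout as lacking detectable RSR1 transcript if it shows no 240 bp band at an exposure that clearly shows the wild-type product, and its ACT1 band is comparable to wild type. Release each strain that meets these criteria and has both integration junctions confirmed."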